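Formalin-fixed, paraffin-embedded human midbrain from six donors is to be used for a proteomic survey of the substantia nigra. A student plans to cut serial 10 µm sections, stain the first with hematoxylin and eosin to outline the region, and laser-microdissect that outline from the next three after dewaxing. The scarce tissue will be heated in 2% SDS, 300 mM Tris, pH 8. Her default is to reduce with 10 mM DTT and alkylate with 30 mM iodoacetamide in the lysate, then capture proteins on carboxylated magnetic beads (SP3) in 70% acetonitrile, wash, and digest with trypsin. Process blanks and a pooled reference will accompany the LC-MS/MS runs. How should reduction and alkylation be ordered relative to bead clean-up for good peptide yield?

The ordering matters only if something in the lysate defeats the cysteine chemistry, or if that chemistry interferes with capture or digestion.

The first concern is fixation. Formaldehyde crosslinks limit recovery, and DTT does not reverse them. That job falls to heating in concentrated Tris, which also scavenges released formaldehyde. Any cysteines that remain irreversibly modified would be equally unavailable after clean-up, so postponing reduction would not rescue them.

Next comes the reagent balance. DTT at 10 mM supplies 20 mM thiol, leaving about 10 mM iodoacetamide even if all of it reacts. Protein thiols from three microdissected sections should be negligible beside that. Tris is abundant, but its hindered amine reacts far more slowly than a thiolate, and its buffering capacity easily absorbs the acid released. SDS helps by keeping cysteines exposed. Alkylation should therefore proceed well in the cooled lysate.

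Leftover iodoacetamide could modify trypsin or newly formed peptide amino termini during a long digestion. In this order, however, it leaves with the supernatant and washes, along with the SDS. Capture depends on solvent-driven protein aggregation onto the beads and needs no free cysteines, while the reagents add little solute beyond the buffer already present. Moving the chemistry after capture would mean treating aggregated protein, then either carrying reagents into the digest or adding another clean-up, with a further chance of losing scarce material.

Finally, the substantia nigra contains iron-rich neuromelanin, which could consume thiols. Yet even a generous 50 mm² outline gives only 1.5 µL of tissue across three sections. At a few millimolar tissue iron, that is several nanomoles, against 200 nanomoles of DTT in as little as 20 µL of lysate.

None of these concerns favors a different order. She should proceed as planned, reducing and then alkylating in the heat-extracted lysate before SP3 capture, washing and digestion.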